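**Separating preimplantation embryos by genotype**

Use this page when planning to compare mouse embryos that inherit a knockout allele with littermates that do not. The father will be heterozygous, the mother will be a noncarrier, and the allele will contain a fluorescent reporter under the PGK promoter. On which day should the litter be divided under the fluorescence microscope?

Dark embryos comprise noncarriers and any carriers still too faint to see. In mice, paternal PGK-mKO2 at Pou5f1 is weak until the 8-cell stage, and PGK-EGFP at Sox2 until the blastocyst stage.

1. Sort these lines from compacted morula (day 2.75) and early blastocyst (day 3.75), respectively, because earlier sorting risks contaminating controls.
2. For those earliest sorts or any new line, first score individual embryos and then genotype them by PCR, because the miss rate is uncertain.
3. Use dark embryos as controls if the calls agree. Otherwise, sort later or genotype every embryo.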